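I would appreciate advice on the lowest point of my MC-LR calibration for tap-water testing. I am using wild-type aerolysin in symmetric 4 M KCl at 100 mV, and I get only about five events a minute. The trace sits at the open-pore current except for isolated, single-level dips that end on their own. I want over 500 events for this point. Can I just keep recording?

Yes, keep recording. Low counts call for dilution when excess microcystin keeps aerolysin occupied, producing two-level blockades or blocks that fail to clear. Your pore rests at its open current and recovers after every single-level event, so it is simply waiting for molecules, as expected at the bottom of a calibration. Leave the concentration and voltage as they are. At five events a minute, allow about two hours of total recording, using at least three pores. Then obtain the frequency from an exponential fit of the inter-event times, as for your other points.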